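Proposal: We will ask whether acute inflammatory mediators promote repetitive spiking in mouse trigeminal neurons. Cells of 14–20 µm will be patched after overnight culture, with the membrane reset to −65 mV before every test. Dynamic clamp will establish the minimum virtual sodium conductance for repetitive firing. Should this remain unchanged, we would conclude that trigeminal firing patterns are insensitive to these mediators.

Review: Depolarisation by the mediators might seem a confound, but resetting the membrane deals with it.

My concern is that a negative claim would rest on one subgroup with an unknown starting margin. A system already poised at a transition shows little movement towards it, however sensitive it is.

Small dorsal root ganglion neurons are poised in this way, and shift only about 10–30%, while medium–large ones shift roughly 45–65%. That evidence is modest, and its extension to trigeminal cells is only a suspicion. If it holds, the authors could wrongly declare the whole ganglion insensitive.

I recommend a pilot across the full size range, since the 30 µm boundary used for dorsal root ganglia may not transfer. Measure at each condition's own rheobase, keep thresholds that fall to zero, and plot absolute change in nS/pF against baseline and diameter. If larger cells start higher and finish at a similar level, base the main experiment on them and analyse small cells separately.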